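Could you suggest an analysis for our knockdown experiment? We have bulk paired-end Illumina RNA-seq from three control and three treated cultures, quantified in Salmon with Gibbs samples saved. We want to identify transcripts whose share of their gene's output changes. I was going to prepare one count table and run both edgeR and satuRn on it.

Prepare two tables. For edgeR 4.6 or later, import with catchSalmon and use `catch$counts / catch$annotation$Overdispersion`, which removes variance from ambiguously assigned reads. Filter, normalize, fit glmQLFit and make diffSplice your primary test, since it offers good power and false discovery control with triplicates. Give satuRn the raw estimates, because dividing degrades its ranking, and expect few or no hits. Division also benefits limma and gene-level DEXSeq, but hardly DRIMSeq. Results differ between labs, so check that your diffSplice t-test P-value histogram is flat beyond a peak near zero.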